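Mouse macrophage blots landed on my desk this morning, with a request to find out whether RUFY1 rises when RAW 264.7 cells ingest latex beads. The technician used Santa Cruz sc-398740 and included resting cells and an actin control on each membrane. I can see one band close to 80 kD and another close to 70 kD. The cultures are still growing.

I cannot assign these bands by size. In HeLa, this antibody's lower band matches short RUFY1 yet is non-specific, persisting through knockdown. A steady contaminant like that would flatten any rise in a summed measurement.

I do not know whether mouse cells behave likewise, so I will deplete all RUFY1 isoforms in these macrophages and blot them alongside controls. If only the 80 kD band fades, I will measure it alone, correct for background and actin, and express it relative to resting cells, stating that the result covers only the long isoform.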